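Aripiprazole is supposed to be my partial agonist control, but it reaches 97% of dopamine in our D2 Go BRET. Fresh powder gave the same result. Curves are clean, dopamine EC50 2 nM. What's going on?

This is most likely receptor reserve. D2 couples very efficiently to Go, and with overexpressed receptor even a very weak agonist can activate nearly all the available sensor and match dopamine's maximum. A dopamine EC50 of 2 nM fits that picture, and the fresh powder makes a compound problem unlikely. This saturation doesn't happen in every setup, so confirm it in yours.

The quickest test is also the fix. Transfect your current amount of receptor DNA alongside 3-, 10-, 30- and 100-fold less, holding the sensor constant and making up the total with empty vector. Run dopamine and aripiprazole at each level. As reserve disappears, dopamine should shift to the right and aripiprazole's relative maximum should fall. Choose a level where aripiprazole is clearly partial and the dopamine window is still reproducible.

Read time may contribute too, because a weak agonist can catch up as activated G protein accumulates. Follow saturating concentrations of both drugs from the first minute to about 30 minutes to see whether they separate early. Aripiprazole binds and dissociates slowly, so its potency also changes with time, and you should keep one fixed read time for comparisons.

If lowering the DNA costs too much signal, try Gi1 as the sensor, since D2 generally couples to it less efficiently and partial agonists stand out better. With a stable line, you can instead inactivate some receptors with phenoxybenzamine. Try roughly 10 nM to 1 µM for 30 minutes and wash thoroughly before the assay. Arrestin recruitment has little reserve and is a useful cross-check, although aripiprazole may give very little signal there. A full Go response with weak arrestin recruitment can be unbiased, so compare log(τ/KA) relative to dopamine across pathways before claiming bias.

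Your existing data are valid for these conditions, but any test compound that reached 100% could also be partial, so rerun those with less amplification before ranking efficacy. It helps to add a second partial agonist, such as preclamol, and to track aripiprazole's maximum on every plate as a warning that expression has crept up.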